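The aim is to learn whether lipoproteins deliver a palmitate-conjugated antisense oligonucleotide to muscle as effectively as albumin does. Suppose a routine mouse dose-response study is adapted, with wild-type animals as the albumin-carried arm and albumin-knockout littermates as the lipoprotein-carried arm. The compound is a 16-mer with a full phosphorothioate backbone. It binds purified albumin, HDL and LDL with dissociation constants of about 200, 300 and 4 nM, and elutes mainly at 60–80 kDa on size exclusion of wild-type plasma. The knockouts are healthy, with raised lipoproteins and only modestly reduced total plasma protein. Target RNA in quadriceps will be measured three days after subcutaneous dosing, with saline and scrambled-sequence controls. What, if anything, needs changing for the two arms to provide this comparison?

The comparison requires albumin to carry the compound in wild-type mice and lipoproteins to carry it in knockouts. Genotype establishes only whether albumin is present.

In wild-type plasma, the tight binding to LDL might seem to undermine the first requirement, but partitioning depends on concentration divided by dissociation constant. Albumin at roughly 400 µM gives about 2,000, whereas HDL at around 10 µM and LDL at around 0.1 µM each give a few tens. Albumin should therefore dominate these three, consistent with elution at 60–80 kDa.

The knockout assignment is weaker, because it assumes that lipoproteins are next in line. Only three purified carriers have been tested, and a full phosphorothioate backbone binds many plasma proteins independently of the palmitate. The 60–80 kDa peak identifies a size, and could conceal binding to other proteins, such as transferrin or histidine-rich glycoprotein. Moreover, albumin normally makes up about half of plasma protein, so a modest fall in the total implies that other proteins have increased. A competitor at 10 µM with a dissociation constant of 100 nM would rival the lipoproteins, even at raised levels.

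The knockout compound could therefore remain largely on non-lipoprotein proteins. Equal quadriceps knockdown would then show that albumin is dispensable without demonstrating lipoprotein delivery. Saline and scrambled controls cannot distinguish these readings, and preloading lipoproteins would not secure the assignment, since reversible binding allows redistribution.

The necessary change is to establish the carrier before running the dose-response study. Fractionate plasma from a few dosed mice of each genotype, during absorption and across the intended dose range, and quantify the compound against lipoprotein markers. Treat the knockouts as a lipoprotein-carried arm only if most of it travels with lipoproteins. Otherwise, these arms can compare delivery with and without albumin, but cannot provide the intended comparison.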